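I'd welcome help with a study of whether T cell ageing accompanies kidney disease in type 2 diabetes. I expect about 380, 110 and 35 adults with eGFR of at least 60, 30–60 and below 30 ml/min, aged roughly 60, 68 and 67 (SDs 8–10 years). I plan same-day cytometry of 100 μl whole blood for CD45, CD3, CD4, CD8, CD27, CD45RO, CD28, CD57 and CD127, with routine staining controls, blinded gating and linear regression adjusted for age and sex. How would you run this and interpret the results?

With repeated stimulation and age, T cells tend to lose CD28, CD27 and CD127 and gain CD57, while the naive CD27+CD45RO− pool shrinks. Your panel captures this well.

Stain, lyse and acquire with fixed settings, mixing kidney groups across days. Gate CD45+ singlet lymphocytes, then CD3+ cells, then CD4 and CD8 separately. Prespecify one primary outcome, such as the CD28−CD57+ percentage of CD8 cells, transform it if skewed, and correct secondary comparisons for multiplicity. Model eGFR continuously and report adjusted group means with confidence intervals.

Could the younger age of your best-functioning group survive adjustment? That would require poor overlap or a sharply curved age effect. Your gap is only about one SD, with many people in their sixties in each group, so regression compares like ages and any leftover bias should be small. Your planned adjustment is adequate.

If senescent-type cells rise as eGFR falls, conclude that T cell ageing accompanies kidney disease beyond age and sex, without inferring causation. Expect the widest interval in the group of 35.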